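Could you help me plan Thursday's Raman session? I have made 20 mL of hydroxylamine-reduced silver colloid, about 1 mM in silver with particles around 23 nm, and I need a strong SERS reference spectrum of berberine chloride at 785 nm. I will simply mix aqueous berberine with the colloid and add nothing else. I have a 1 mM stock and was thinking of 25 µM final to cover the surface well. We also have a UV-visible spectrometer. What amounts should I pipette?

Aim for 1 µM final. At 25 µM you should expect a signal several times weaker. With no added salt, berberine itself aggregates the silver, and the aggregates it forms matter more than the number of molecules present. The signal peaks sharply near 1 µM, sits on a weak plateau at 10-100 µM and vanishes at 0.1 µM.

1. Dilute your stock fiftyfold to 20 µM.
2. Add 50 µL to 950 µL of colloid, mix and measure immediately.
3. Since this optimum is only coarsely located, also try 0.5, 2 and 5 µM in fresh colloid. Compare the 1242-1308 cm⁻¹ band area at equal times after mixing, allowing for 5-10% scatter.
4. Record extinction spectra and look for the mixture with the strongest band near 700 nm. A colour change is not enough, because overdosed colloid also aggregates.

Skip the monolayer calculation, which gives anything from about 0.2 to 5 µM depending on the particle concentration you assume. If the signal disappoints, try less berberine before remaking the silver.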